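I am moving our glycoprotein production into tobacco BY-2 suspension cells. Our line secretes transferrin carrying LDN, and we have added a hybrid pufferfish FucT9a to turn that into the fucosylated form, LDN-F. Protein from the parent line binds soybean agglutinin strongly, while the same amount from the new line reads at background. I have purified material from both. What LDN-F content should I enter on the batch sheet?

Leave that entry open until you have spectra. The lectin recognizes GalNAc, so it goes quiet whether GalNAc is masked by fucosylation or absent. In Nicotiana benthamiana, this FucT9a makes substantial fucosylated terminal GlcNAc alongside limited LDN-F. That evidence covers one carrier in one host, so your cells need their own measurement.

First, blot both preparations with anti-LDN-F. Faint staining would suggest side products, although blots cannot give proportions.

Next, release the glycans with PNGase A and label them with anthranilic acid. Record negative-mode mass spectra before and after combined β-N-acetylglucosaminidase and β-N-acetylhexosaminidase digestion. Unfucosylated antennae are removed, while both fucosylated products survive. On a core with xylose and fucose, single LDN-F appears near m/z 1860, and fucosylated GlcNAc appears one GalNAc lighter, at 1657.

Divide each peak by total glycan intensity after digestion, checking that the parent sample digests completely and the ranking matches the blot. Enter the two approximate shares separately. If LDN-F is low, try Schistosoma mansoni FucTD or FucTE, which give mostly LDN-F in N. benthamiana.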